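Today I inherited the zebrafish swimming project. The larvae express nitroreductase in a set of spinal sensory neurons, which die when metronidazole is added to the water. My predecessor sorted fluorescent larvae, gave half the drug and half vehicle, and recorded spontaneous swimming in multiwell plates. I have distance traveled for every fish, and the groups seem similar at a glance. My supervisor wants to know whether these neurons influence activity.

Every fish in these files carries the construct, so I can only see what adding the drug changed. If expression had already compromised the neurons, killing them might change little. Worm touch neurons offer a warning: miniSOG can slow crawling in the dark, which is checked against transgene-free animals using undisturbed hermaphrodites on food. That finding varies between labs, and I cannot assume it applies to nitroreductase. I will have to look.

Next time I will keep the noncarrier siblings and give both genotypes drug or vehicle. I will let them settle under steady lighting and temperature, and include a known sluggish control to verify that the setup detects reduced swimming.

My first contrast will be vehicle-treated carriers minus vehicle-treated noncarriers, with an interval allowing for clutch, plate, and day. Then I will subtract the drug's effect in noncarriers from its effect in carriers.

Should untreated carriers already swim less, I will report the question as unresolved and seek another line. Should they swim normally, a precise null becomes meaningful.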